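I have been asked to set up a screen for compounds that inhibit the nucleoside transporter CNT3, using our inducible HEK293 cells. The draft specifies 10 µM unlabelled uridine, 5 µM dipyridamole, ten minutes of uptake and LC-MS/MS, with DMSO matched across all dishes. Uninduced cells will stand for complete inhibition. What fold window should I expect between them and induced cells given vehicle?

Solvent effects would be most people's first worry, but every dish gets the same DMSO. I am less comfortable about treating the amount left in a cell as a measure of entry while drugging a pathway that also carries material out. Slower loss can make up for slower gain. I remember that fly cells on Latrunculin A take up dextran poorly, yet eventually match untreated cells because they also expel less.

My equivalent is dipyridamole, which blocks the bidirectional transporters ENT1 and ENT2. The mass spectrometer will see all intact uridine, whether I supplied it or the cells did. Uninduced cells may hold on to more of it, raising my floor and narrowing the fold window. That mechanism is untested, and I couldn't get the size from reasoning alone.

The known behaviour of this system is that dipyridamole nearly quadruples the uridine floor while only doubling the top. I should therefore expect about ninefold, where omitting it would give nearer twentyfold. I'll draft the screen with 50 nM nitrobenzylthioinosine, which blocks ENT1 and keeps the floor low. Before using any library compound, I'll compare that with dipyridamole and no inhibitor, each with substrate-free blanks, and keep the widest ratio. If we switch to gemcitabine I'll compare again, because there dipyridamole widens the window.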